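After six days without serum, insulin-producing cells from adult rats are nearly all alive. Even so, they can have stopped responding to a steroid that would have made them divide a few days earlier. The loss is unexplained.

In yeast, the ADH2 promoter works strongly during growth on ethanol, but poorly when cells in minimal medium turn to ethanol after finishing their glucose, possibly through limited protein synthesis. Both responses depend on what came before.

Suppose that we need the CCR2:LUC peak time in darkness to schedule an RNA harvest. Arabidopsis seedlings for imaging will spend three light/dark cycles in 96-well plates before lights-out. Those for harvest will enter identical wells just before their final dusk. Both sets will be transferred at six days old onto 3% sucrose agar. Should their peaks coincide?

One sample is standing in for another with a different past, which a common test environment need not erase. The imaged seedlings, like the older rat cultures or glucose-spent yeast, have been through an additional stage. The analogy cannot give the direction, but these seedlings are known to peak later, so the harvest would be scheduled nearly three hours late.

Each extra cycle in the wells delays phase by about an hour and further weakens the rhythm, through an unknown cause. Entrain both sets on growth plates, transfer late in the light period, and begin darkness at that dusk. Take phase from the second circadian peak, and report the share of seedlings that could not be fitted.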